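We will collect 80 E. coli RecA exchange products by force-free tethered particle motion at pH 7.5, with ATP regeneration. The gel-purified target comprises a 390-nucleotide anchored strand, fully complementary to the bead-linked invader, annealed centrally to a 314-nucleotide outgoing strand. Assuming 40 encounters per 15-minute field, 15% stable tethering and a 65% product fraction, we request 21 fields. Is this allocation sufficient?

Review: ATP exhaustion is no concern, given the regeneration system. I did check the success rate, because the plan depends on invading a short, immobilised molecule. Such reactions can stall when the partner is paired throughout, probably for lack of an entry site. Blunt targets give almost no RecA exchange in this assay at pH 7.5, which would wreck any such schedule.

But that requires fully paired ends, and these strands differ by 76 nucleotides. Central annealing leaves 38 exposed on each side, both complementary to the invader. Targets with 35–40-nucleotide tails give about 10–20% stable tethers with little RecA-independent background, so 15% is the appropriate planning figure. The arithmetic gives 3.9 products per field, or about 82 in total. I recommend approving the target and the 21 fields as written.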